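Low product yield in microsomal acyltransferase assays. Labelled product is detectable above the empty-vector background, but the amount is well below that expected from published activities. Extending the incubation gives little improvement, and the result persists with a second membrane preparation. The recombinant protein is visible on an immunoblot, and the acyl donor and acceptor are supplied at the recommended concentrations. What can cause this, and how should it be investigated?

The likeliest cause is that the reaction stops early because the acyl-CoA runs out. Microsomal thioesterases and endogenous acyltransferases can consume it within minutes, so a late endpoint underestimates the rate. Run 1, 2, 5, 10 and 20 minute points with 2, 10 and 40 µg protein, counting product, free fatty acid, other lipids and the aqueous phase. If label accumulates in fatty acid or other lipids, use less protein and shorter incubations.

Next, split a reaction that has plateaued and add fresh donor, acceptor or microsomes. A restart with donor indicates depletion, and one with acceptor suggests poor delivery, especially for diacylglycerol. Disperse it freshly or add it in a little ethanol. A restart with microsomes alone suggests enzyme instability, so try a lower temperature and freshly prepared membranes with protease inhibitors and glycerol.

If the rate is low from the outset, check the donor stock for hydrolysis by TLC and titrate fatty-acid-free BSA from 0 to 1 mg/mL. Too much free acyl-CoA inhibits, while excess BSA sequesters it. Also check product recovery with a spiked standard, and recalculate specific activity, allowing for unlabelled substrate and counting efficiency.

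Should all that pass, assay a known active enzyme alongside. An immunoblot doesn't show correct folding, so try moving the tag or shortening induction. Published rates may also simply reflect higher expression.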